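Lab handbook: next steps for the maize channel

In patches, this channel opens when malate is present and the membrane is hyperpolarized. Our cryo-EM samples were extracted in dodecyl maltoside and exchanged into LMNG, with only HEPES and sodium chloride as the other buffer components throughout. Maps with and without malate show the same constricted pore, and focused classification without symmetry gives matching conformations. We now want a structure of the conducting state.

A cryo-EM map shows a protein together with whatever its preparation supplies, so two samples can match because the same additive occupies both. This is a concern with cholesteryl hemisuccinate (CHS), whose succinate can fill membrane-accessible malate sites and apparently trap lipid plugs. Our protein never encountered CHS, so that explanation does not apply and no repurification is needed. The recordings point to voltage, and we should proceed to bilayers as usual.

1. Record that no malate-dependent conformational change was detected in detergent at zero voltage. This wording keeps the conclusion within the conditions tested.

2. Reconstitute the existing preparation into liposomes. Sealed vesicles supply a bilayer and can hold a potential, which nanodiscs cannot.

3. Confirm malate-dependent activity by flux assay or electrical recording. Protein damaged during handling could otherwise be mistaken for a channel that is merely closed.

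4. Establish a potential, for example with a potassium gradient and valinomycin, and check it with a voltage-sensitive dye. Account for channel orientation and permeant anions, because orientation sets the polarity the protein feels and anion flow can collapse the potential.

5. Freeze vesicles with and without malate, each with and without the potential. These four conditions separate the effects of ligand and voltage, while comparison with the detergent maps reveals the bilayer's contribution.

6. Classify every dataset with equal care, focusing on the pore without imposing symmetry. An open minority can disappear in a consensus map.

7. Measure the narrowest radius in each class. Chloride stripped of water requires about 1.8 Å, but clearing that threshold only makes a class a candidate for the conducting state.

8. Simulate candidates under voltage, then mutate the proposed gate residues and record their currents. These checks connect the structure to the activity seen in patches.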